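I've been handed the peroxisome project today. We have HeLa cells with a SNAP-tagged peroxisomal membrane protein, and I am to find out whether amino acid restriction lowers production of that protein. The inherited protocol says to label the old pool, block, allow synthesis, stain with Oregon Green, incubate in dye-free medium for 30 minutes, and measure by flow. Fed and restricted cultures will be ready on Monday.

That last incubation bothers me. Restricted cells might send labeled peroxisomes to lysosomes faster, and I would mistake the lost fluorescence for reduced production. Autophagy does this to OMP25-SNAP in activated mouse CD8+ T cells over about half an hour to two hours. I can't borrow those kinetics for another organelle, so I need a time course first.

Above all, I need a reading before any warm rest. I'll wash three times in cold buffer and go directly from ice to the cytometer. Tag-negative and freshly blocked cells will reveal leftover dye. If they approach my samples, I'll wash further or stain with less.

I'll also put aliquots straight back at 37°C, with 20 nM bafilomycin A or vehicle, for 30, 60 and 120 minutes. For each culture, subtracting the corresponding tag-negative median gives S(t), and dividing by S(0) gives retention.

If specific signal holds steady in both cultures, the inherited protocol can stay. Otherwise I'll estimate production from S(0). Protection by bafilomycin would suggest lysosomal clearance, without telling me whether the label was quenched or destroyed.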